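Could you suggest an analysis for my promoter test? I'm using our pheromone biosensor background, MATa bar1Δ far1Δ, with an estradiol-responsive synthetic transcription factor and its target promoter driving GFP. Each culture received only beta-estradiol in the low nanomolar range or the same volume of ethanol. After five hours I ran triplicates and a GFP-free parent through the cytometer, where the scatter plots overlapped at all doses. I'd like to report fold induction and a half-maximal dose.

The natural first move is to divide background-subtracted GFP in treated cells by that in vehicle cells, and that is right for your experiment.

That ratio becomes misleading when the treatment activates the mating pathway, because cells then shmoo and can accumulate severalfold more reporter from any promoter. Such experiments need side-scatter normalization and constitutive promoter controls. Your strain can respond to pheromone, but you gave it only estradiol, which acts through your synthetic factor. The unchanged scatter is consistent with that.

Go ahead with one common gate and take the median fluorescence of each sample. Subtract the parent's median to get F, and calculate F(estradiol)/F(vehicle) for each replicate. Plot the ratios against dose and fit a Hill curve, reporting the half-maximal dose and maximum induction with confidence intervals. Check that the highest doses approach a plateau, or both estimates will be poorly constrained. If the vehicle signal barely exceeds autofluorescence, fit F itself, because a denominator near zero makes fold changes unstable.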